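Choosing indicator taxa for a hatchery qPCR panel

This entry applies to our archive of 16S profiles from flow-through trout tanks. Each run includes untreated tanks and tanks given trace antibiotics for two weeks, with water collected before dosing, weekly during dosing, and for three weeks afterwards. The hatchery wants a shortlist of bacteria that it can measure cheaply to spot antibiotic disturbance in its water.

The usual approach pools everything collected after the first dose as affected, which dilutes real indicators and can favour taxa peculiar to individual tanks. Water may take two weeks to shift at low doses and look ordinary a week into washout, even while skin remains altered.

1. Reserve some whole tanks, so that validation is independent.
2. In the rest, calculate Bray–Curtis dissimilarities at equal read depth. Run PERMANOVA against same-day controls for each date, because untreated water drifts. Permute whole tanks.
3. Call a treated set disturbed only when its distances to controls exceed control-to-control and baseline distances. This decision matters most, since it defines what the panel detects.
4. Mark control-like washout sets "no detectable disturbance" and omit ambiguous ones. Record exposure separately, because such water does not prove recovery.
5. Rank taxa by comparing confirmed disturbed sets with their same-day controls, so that tank ageing cannot supply the markers.
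6. Track the shortlisted taxa through time in the reserved tanks. The timings above rest on little evidence and need checking locally.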